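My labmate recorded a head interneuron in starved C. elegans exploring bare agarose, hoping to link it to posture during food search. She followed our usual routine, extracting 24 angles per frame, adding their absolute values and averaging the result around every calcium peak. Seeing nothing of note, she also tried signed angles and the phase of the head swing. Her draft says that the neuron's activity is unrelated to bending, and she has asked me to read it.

The conclusion is premature. Her total blends undulation with turning, and a gain in either usually comes with a loss in the other. Her follow-up tests could also overlook an amplitude change lacking a preferred side or phase.

The existing recordings are enough for a better test. She should derive eigenworms by PCA of pooled wild-type postures, then reconstruct each frame θ from the leading pair as u = (θ·e₁)e₁ + (θ·e₂)e₂. This yields an undulation amplitude, Σ|uᵢ|, and a turning amplitude, Σ|θᵢ − uᵢ|. Before trusting them, she should see clean travelling waves in u and confirm that large residuals are real turns.

She should then redo her peak averages for each amplitude, comparing windows of one to two seconds. Only forward runs belong in them, since reversals and pauses can carry calcium signals of their own. Any effect must hold across worms and exceed those from time-shifted traces and a calcium-insensitive fluorophore.

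Her flat total does not prove that anything cancelled. If neither mode responds, she will have a much better supported null result.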